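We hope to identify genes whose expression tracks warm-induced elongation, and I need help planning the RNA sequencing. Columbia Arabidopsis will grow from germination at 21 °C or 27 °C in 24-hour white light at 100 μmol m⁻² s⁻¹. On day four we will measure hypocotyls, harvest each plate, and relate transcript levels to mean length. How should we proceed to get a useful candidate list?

Secure a large elongation response before paying for libraries. With warming from germination, your bright constant light allows only about 20% extra length, largely owing to CRY1, so you would be correlating transcripts with very little growth. At 10 μmol m⁻² s⁻¹, expect about 150%. Run both temperatures at both intensities under your lamps, and examine absolute and percent differences. If brightness is essential, retest at 100 with four cool days before warming half the plates for four more. Otherwise, unless the bright plates respond strongly, sequence seedlings grown at 10.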